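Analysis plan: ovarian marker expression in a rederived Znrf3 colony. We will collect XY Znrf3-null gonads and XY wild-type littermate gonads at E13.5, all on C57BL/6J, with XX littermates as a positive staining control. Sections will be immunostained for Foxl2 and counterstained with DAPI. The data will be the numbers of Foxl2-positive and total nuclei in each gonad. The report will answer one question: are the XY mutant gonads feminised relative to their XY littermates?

A hasty write-up would rename the Foxl2-positive nuclei "granulosa cells" and could overstate how much granulosa differentiation had occurred. In XY Znrf3-null gonads on this background, Pax8-expressing supporting-like cells are greatly expanded at E12.5–14.5 and express more Foxl2 than they do in wild-type testes. A study that needed granulosa numbers would have to check how many of its counted cells carried Pax8, even weakly.

Our report asks only whether the gonads are feminised. A supporting-like cell with raised Foxl2 is itself feminised, so it supports that conclusion just as a granulosa cell does. Foxl2 staining against a matched XY control is enough, and we will proceed as usual.

1. Genotype each embryo for Znrf3 and chromosomal sex, and confirm its stage, so that mutants and controls are properly matched.
2. Fix, section and stain all genotypes together. Use the XX gonads to confirm that the stain works, and include sections without primary antibody to establish background.
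3. Image evenly spaced sections through each gonad with identical settings, covering both the centre and the poles.
4. Fix one threshold for Foxl2 positivity and score the images blind to genotype. Include every positive nucleus within the gonad outline.
5. For each embryo, divide the number of Foxl2-positive nuclei by the total number of nuclei scored and multiply by 100.
6. Compare XY mutants with XY wild types, treating the embryo as the replicate. Plot the individual values and give the difference with its confidence interval, labelling the axis "Foxl2-positive cells (%)".

If the mutants clearly exceed their XY littermates, we will conclude that they are feminised. If they do not, we will report that this stain did not show feminisation. We will run the Foxl2 stain as planned, with no additional markers.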